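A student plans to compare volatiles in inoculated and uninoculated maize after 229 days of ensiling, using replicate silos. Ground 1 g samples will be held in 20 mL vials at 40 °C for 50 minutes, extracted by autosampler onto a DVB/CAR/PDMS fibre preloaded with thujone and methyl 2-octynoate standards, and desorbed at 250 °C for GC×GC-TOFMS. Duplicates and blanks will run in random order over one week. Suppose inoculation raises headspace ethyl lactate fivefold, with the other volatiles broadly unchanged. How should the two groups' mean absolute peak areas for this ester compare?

The inoculated group should give a mean ethyl lactate peak area roughly five times that of the uninoculated group. With sample mass, temperature and extraction time fixed, the amount collected by the fibre is approximately proportional to the headspace concentration. Because the other volatiles are broadly unchanged, competition for the coating is similar in both groups.

Absolute areas do depend on fibre condition and detector response, and both can drift over a week. To erase or imitate a fivefold difference, however, that drift would have to be very large and fall mainly on one treatment. Automated extraction typically varies by roughly 10 to 30%, and random run order spreads any trend across both groups. Duplicates reveal erratic injections, while the preloaded standards would expose a major loss of sensitivity.

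Drift will therefore add some scatter without changing the comparison. Provided the peak stays within the linear range, the inoculated mean should be about fivefold higher, clearly separated from the uninoculated mean.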